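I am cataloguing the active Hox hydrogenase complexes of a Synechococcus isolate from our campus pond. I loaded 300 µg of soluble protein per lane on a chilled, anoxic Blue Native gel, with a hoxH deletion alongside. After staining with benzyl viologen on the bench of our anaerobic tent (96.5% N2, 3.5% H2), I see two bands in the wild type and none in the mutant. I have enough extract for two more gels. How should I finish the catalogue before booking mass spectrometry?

Which hydrogenase bands appear depends on the hydrogen pressure during staining. Your tent provides about thirtyfold less dissolved substrate than pure hydrogen, and complexes tolerate that shortage unequally, so even a dominant form could be missing.

Load both remaining gels identically. Inside the tent, seal one in a gas-tight jar with anoxic 1 mM benzyl viologen. Flush it with 100% H2 at a vented gassing station and keep it under that gas, photographing until the pattern stops gaining bands. Stain the other equally long in tent gas for comparison. Excise every deletion-sensitive band from the pure-hydrogen gel.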